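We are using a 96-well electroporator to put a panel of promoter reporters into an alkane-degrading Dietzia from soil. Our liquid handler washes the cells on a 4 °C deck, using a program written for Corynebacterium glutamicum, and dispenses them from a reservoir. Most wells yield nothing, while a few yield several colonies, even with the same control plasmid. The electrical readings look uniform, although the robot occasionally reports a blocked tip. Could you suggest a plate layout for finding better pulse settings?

Use your first plate to compare wash temperatures at one pulse setting. Blocked tips suggest that your cells form clumps under the borrowed cold program. These would dispense unevenly and probably shelter cells from DNA, muddling any voltage gradient.

1. Inspect a reservoir sample microscopically.
2. Halve a fresh, unchilled culture. Run one portion through the existing washes, and the other with the deck, solutions and wash spins at room temperature.
3. Bring both to equal density in 10% glycerol and record how well each disperses. Cool them for the same short period and dispense promptly.
4. Alternate the preparations across the plate, using one plasmid at a fixed amount. Leave some wells of each without DNA.
5. Recover identically and calculate each well's efficiency as colonies/(µg DNA × fraction plated). The DNA-free wells should yield nothing.
6. Repeat on other days with new cultures, and check selected colonies by PCR.

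I cannot promise a gain, as the evidence is slight and comes from another genus. If the warmer program improves dispersion and yield, keep it, and then optimize the pulse.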